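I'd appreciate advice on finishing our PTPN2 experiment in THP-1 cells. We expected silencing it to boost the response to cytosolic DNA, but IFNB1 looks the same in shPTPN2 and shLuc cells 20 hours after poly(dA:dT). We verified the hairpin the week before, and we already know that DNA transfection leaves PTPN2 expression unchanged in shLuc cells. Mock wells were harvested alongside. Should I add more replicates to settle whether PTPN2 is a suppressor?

Hold off on replicates until you have measured PTPN2 in the DNA-treated shPTPN2 samples. Stimulation can partly or wholly reverse silencing while control expression stays put, so your shLuc data cannot answer this. Repetition would only make a biased comparison more precise.

Start with the RNA that gave you the IFNB1 values, including the mocks. Normalize PTPN2 to your reference gene to get ΔCq, then subtract the shLuc value from the shPTPN2 value within each treatment. Two raised to the negative of that gap is the fraction remaining. A gap of two cycles means a quarter remains, whereas no gap means no knockdown. Fit ΔCq against line, treatment and their interaction for both genes.

If DNA closes the gap, your hypothesis is still open. Delete PTPN2 with CRISPR and repeat, adding an overexpression arm, where a suppressor should lower IFNB1. Sample mRNA and protein at earlier times and lower doses too, since the slim evidence for rebound covers only mRNA.

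If the protein remains depleted throughout, consider a saturated response, bypass, redundancy or simply no effect.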